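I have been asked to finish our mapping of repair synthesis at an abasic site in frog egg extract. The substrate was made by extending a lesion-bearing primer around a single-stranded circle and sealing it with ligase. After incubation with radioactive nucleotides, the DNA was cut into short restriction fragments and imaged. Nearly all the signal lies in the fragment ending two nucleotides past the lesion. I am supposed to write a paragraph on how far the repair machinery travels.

These bands arise when repair proteins assemble on a circle, incise it and insert label, so they reflect the circle's starting state. Ours was closed by ligase and is therefore relaxed. In egg extract, that can suppress long patches that would be the majority on negatively supercoiled DNA. Reading them by radioactivity changes nothing about that, and I cannot count on the extract's topoisomerases to erase the difference.

I will split the cleaned substrate, give half gyrase and ATP for about three hours at 37°C, and mock-treat the remainder. After phenol extraction and precipitation, I will verify supercoiling on a chloroquine gel. Both halves then go, uncut, into the same extract until repair is complete. If label spreads into farther fragments after gyrase, our boundary depended on the substrate.

I also need to examine the upstream fragment and try a downstream sequence with less GC. The evidence for the topology effect is narrow, so my own comparison must decide. Until then, my paragraph can describe only this relaxed substrate.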